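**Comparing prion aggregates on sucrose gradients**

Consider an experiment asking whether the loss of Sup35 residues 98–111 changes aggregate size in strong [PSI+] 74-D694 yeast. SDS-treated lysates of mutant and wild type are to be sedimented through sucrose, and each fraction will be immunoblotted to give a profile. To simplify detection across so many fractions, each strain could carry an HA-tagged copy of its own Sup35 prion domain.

Sediment lysates from tracer-free strains first, matching Sup35 levels and detecting with anti-Sup35. On agarose gels, this deletion's slight aggregate enlargement vanishes when both strains express a matching prion-domain fragment, even from one copy. The fragment is present while aggregates form in the cell, so expect the same risk on a gradient. Overlapping HA profiles would not establish that the mutant is normal. Where tagging is essential, use full-length Sup35 of the corresponding allele, and adopt it only after it reproduces the tracer-free profiles.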